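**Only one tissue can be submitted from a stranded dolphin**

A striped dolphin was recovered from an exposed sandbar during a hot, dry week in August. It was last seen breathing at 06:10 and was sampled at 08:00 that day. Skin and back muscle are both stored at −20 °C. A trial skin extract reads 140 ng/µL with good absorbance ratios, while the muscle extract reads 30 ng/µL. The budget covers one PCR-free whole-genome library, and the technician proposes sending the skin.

**Possible concern.** Choosing skin for its yield can backfire when a carcass has mummified. Dried skin may give plenty of clean but broken DNA, probably because of long exposure to sun and weather. For those animals, generous amounts of deep muscle, frozen at −20 °C without ethanol, can supply longer fragments.

**Diagnosis.** This dolphin was breathing less than two hours before sampling. However hot the sandbar was, the skin had no time to dry out and weather. In an animal that has just died, skin generally works well and usually provides the most and purest DNA.

**Action.** Send the skin as proposed.

1. Run the routine integrity check on an agarose gel or by automated electrophoresis. Tissue rankings vary between laboratories, and concentration says little about fragment length.
2. Confirm that integrity, total quantity, and purity each meet the provider's PCR-free specification.
3. If more DNA is needed, digest another piece of skin overnight and extract it in the same way.
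4. Submit the extract and keep the remaining tissue frozen.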